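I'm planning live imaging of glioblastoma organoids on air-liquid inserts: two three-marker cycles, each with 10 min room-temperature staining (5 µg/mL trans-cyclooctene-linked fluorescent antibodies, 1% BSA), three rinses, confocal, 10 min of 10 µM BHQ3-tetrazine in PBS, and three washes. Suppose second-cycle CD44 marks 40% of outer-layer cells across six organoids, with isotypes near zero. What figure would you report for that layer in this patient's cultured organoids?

By the second cycle these cells have already been stained, imaged, quenched and washed, so I'd ask whether that handling could have produced the 40%. It would have to change surface CD44, kill a substantial and selective share of the cells, or make damaged cells take up antibody nonspecifically.

The exposures are mild for any of those. Antibody at 5 µg/mL is roughly 30 nM, an ordinary concentration for live staining. The tetrazine reacts selectively with the trans-cyclooctene linker, and ten minutes at 10 µM in PBS is unlikely to do much harm. The whole sequence probably takes roughly an hour, much of it at room temperature, whereas a stress response would generally need several hours to put enough new CD44 on the surface to turn negative cells positive. Extensive shedding or cell loss is also unlikely with such brief, gentle handling.

If many cells had become leaky, I'd expect them to pick up the isotype antibodies too, and those are near zero. Subtle stress might matter if you were following growth for days afterwards, but it has little opportunity to alter this measurement. The outer layer is also where a ten-minute stain has good access, so it is the right population to score.

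I'd report that about 40% of outer-layer cells are CD44-positive in this patient's cultured organoids, together with the spread across the six.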